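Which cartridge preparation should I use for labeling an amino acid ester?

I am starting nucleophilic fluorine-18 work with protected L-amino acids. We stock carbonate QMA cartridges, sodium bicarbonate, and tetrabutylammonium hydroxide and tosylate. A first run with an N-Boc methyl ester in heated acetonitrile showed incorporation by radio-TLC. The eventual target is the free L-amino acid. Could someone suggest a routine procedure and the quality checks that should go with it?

Settle the precursor before the cartridge. Base can remove the alpha proton during heating, and radio-TLC will not reveal the resulting racemization. Expect your Boc methyl ester to emerge almost racemic with either salt. Although tosylate goes onto the cartridge nonbasic, it exchanges with basic anions that then follow the fluoride into your vial.

1. Obtain the N-trityl tert-butyl ester if you can. It can give virtually a single enantiomer even with hydroxide, probably because the proton is less accessible and less acidic. A Boc tert-butyl ester keeps most of its enantiomeric excess (ee) but still loses a noticeable share.
2. To use tosylate, prepare a 46 mg cartridge with 2 mL of water alone. Leave out the bicarbonate, which raises eluate basicity even when followed by water.
3. Test any other conditioning on spare cartridges without activity. Pass through 4 mg of the tosylate salt in 0.5 mL of water, reading pH before and after. If you switch to a nonbasic counterion, check labeling yield too.
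4. Load the fluoride, wash with 0.5 mL of anhydrous methanol, and release it with 4 mg of the salt in 0.5 mL of methanol.
5. Dry under argon and reduced pressure at 60 °C for 5 minutes. Add precursor in 0.5 mL of anhydrous acetonitrile and begin with 85 °C for 5 minutes.
6. Verify that your chiral HPLC resolves the racemate, then calculate ee = 100 × (S − R)/(S + R) from precursor and product peak areas. For inseparable esters, hydrolyze in 6 M HCl for 10 minutes at 120 °C, neutralize, and analyze on teicoplanin, alongside a hydrolyzed control of known ee.

Aqueous pH only hints at basicity in acetonitrile, and the precursor ranking comes from imperfectly matched tyrosine derivatives. Trust your own ee values, and revisit protection first if they drop sharply.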